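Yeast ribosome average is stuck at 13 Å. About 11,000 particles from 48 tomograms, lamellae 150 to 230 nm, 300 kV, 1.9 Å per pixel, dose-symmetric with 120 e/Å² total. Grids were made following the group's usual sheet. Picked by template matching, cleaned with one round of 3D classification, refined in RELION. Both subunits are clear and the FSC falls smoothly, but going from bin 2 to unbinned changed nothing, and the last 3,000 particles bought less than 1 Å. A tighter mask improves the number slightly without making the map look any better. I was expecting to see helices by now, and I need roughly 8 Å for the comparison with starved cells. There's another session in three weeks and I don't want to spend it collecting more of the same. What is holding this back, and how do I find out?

My best bet is residual tilt-series misalignment and beam-induced motion, since 11,000 good ribosomes can usually get below 10 Å. Bin 2 has a Nyquist limit of 7.6 Å, so unbinning wouldn't help yet. Work through these on your existing data:

1. Check defocus handedness, pixel size, per-tilt dose and CTF fits first, because that is quick and errors undermine everything else. If handedness is uncertain, refine a subset both ways.
2. Run two or three cycles of RELION's tomographic frame alignment (polishing) with per-particle motion and CTF refinement, re-extracting and refining each time. M is a good alternative. A gain of several ångströms confirms the diagnosis, and you can unbin near 9 Å.
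3. If that stalls, classify again without alignment to remove false picks, and try excluding particles within about 30 nm of the milled surfaces.
4. Compare equal particle numbers from your thinnest and thickest lamellae. A clear gap implicates thickness.
5. Refine on the 60S alone with a soft mask. Visibly better density means subunit rotation is blurring the average.

Also check whether the group's sheet includes glycerol or dextran, which reduce contrast, and look through the tilts for ice reflections. If it includes a cryoprotectant and the ice is clean, you may be using more than you need. The cost in resolution is uncertain, but if even thin lamellae look flat, try lower concentrations before the session and keep the lowest that reliably vitrifies.

If reprocessing works, spend the session on starved cells. Otherwise, aim for 120 to 160 nm lamellae. Judge progress by whether helices appear as tubes, since tight masks inflate the FSC.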